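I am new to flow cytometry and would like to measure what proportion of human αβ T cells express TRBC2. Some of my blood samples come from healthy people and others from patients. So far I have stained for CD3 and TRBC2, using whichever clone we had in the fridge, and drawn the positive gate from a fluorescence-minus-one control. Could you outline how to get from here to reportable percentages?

Your present gate could score dim TRBC2+ cells as negative, and your control cannot reveal that. Clones differ: indirect SAM.2 staining sometimes loses a third or more of the positives. Findings vary between laboratories, so evaluate your own antibody.

Add directly conjugated JOVI.1 against TRBC1, plus TCRγδ and a viability dye. Make sure nothing dims JOVI.1 and any secondary binds only its own primary. Gate living, single CD3+TCRγδ− lymphocytes.

Start with several healthy donors. You want two clear clusters, about 1–2% double positives and no more than roughly 3% double negatives. If many cells are unstained despite crisp TRBC1 staining, try JX1.1 or KFNM. Dividing by single positives will not cure the bias. Once the panel passes, report TRBC2+ cells as a percentage of all αβ T cells.

Failing that, report the TRBC1-negative percentage as an inferred value, but only for healthy, unstimulated samples showing two clean peaks. Your patients need both stains, because tumors can lack both chains and TRBC1 alone can create false dim subsets even without cancer.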